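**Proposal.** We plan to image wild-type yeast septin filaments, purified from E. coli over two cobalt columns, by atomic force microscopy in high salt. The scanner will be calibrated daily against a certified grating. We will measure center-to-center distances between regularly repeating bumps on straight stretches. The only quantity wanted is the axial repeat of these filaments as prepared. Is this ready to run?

**Review.** The usual worry is that the tip widens every object, but widening leaves center-to-center spacing essentially unchanged.

I also considered that the bumps are picked by appearance, which lets other material be mistaken for the structure of interest. Septins apparently retain bacterial lipid during purification, and its clusters can imitate protein domains, even to the point of disappearing after a deletion. Your bumps may well be such clusters.

For that to do harm, however, the conclusion must depend on what the bumps contain. Yours depends only on their period, and material attached at a repeating site takes on the spacing of that site. Lipid and protein would give the same answer.

The plan is ready. Measure the distances as proposed, and report the fundamental spacing as the filament's axial repeat, which should be near 32 nm.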